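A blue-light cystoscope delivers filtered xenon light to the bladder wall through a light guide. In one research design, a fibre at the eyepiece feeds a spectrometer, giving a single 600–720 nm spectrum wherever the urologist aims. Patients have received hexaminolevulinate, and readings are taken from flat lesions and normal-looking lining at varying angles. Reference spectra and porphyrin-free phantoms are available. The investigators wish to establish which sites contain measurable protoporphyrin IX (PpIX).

An endoscope with a filtered lamp has the same weakness as a lamp-lit surgical microscope. Its filter can transmit a little red light, which the bladder wall returns to the spectrometer. This component climbs with wavelength and may overwhelm the downward tail of autofluorescence. Dark subtraction cannot remove it, because it disappears when the lamp is off.

Consequently, **do not require the baseline to descend**. Doing so forces any rise into the residuals and fluorophore amplitudes, making faint PpIX harder to detect and probably biasing it low.

Build a design matrix A with columns for PpIX, each photoproduct, a constant and (λ − 660)/60. Solve by least squares, keeping the fluorophore coefficients nonnegative and allowing the last two either sign. Multiply (AᵀA)⁻¹ by the residual variance and take the square root of the PpIX diagonal entry. Report detection when the amplitude exceeds its 99.99% half-width, about 3.9 of these standard errors for a finely sampled spectrum.

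A line is not proven optimal for this instrument. Inspect phantom residuals at several angles, and verify that dilutions you call detectable have a contrast-to-noise ratio above three against matched blanks.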